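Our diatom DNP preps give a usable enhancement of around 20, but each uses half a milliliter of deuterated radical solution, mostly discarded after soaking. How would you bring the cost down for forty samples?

I would replace the soak with direct addition of only the liquid that will end up in the rotor. A 3.2 mm rotor holds roughly 25 to 30 µL, so 30 to 50 µL per sample is ample. Assuming you use 10 mM AMUPol, forty samples would then need at most 2 mL and 15 mg of radical, compared with 20 mL and 145 mg now.

The catch is that your large soak also replaces the water in the pellet, which would dilute a small addition. For wet cells, spin down firmly, wick off the supernatant and estimate the remaining water by drying a spare pellet. Then add a stronger stock to reach your usual final composition. For example, a pellet holding 10 µL of water needs 20 µL of 15 mM radical in 90% deuterated glycerol to give 10 mM and 60% glycerol. That stock is viscous and slow to dissolve radical, so mix it thoroughly and dispense by weight. Rinsing first with a little D2O, with salt for marine species, keeps the proton content down.

If the material is freeze-dried or is isolated biosilica, simply stir in your present solution at about 1 to 2 µL per mg until it forms a damp paste. Either way, spin it into the rotor through a trimmed pipette tip to limit losses, and freeze intact cells promptly because they reduce nitroxides.

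Try this on two portions of one culture alongside a normal soak, comparing signal-to-noise per milligram in equal time as well as enhancement. Slower buildup suggests too little active radical, so raise the concentration by half. Good solvent enhancement with weak diatom enhancement calls for more mixing.

If soaking proves necessary, equilibrate in radical-free solvent and add radical only to the drained pellet. Ordinary glycerol is also worth testing if solvent dominates the bill. Freeze your stock in small aliquots, and avoid reusing soak liquid, which carries material between samples.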